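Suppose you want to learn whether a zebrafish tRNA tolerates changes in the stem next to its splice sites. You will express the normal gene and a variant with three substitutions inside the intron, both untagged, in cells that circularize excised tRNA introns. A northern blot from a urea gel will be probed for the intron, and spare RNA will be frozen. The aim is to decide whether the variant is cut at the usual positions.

**1. If the variant's circle runs more slowly, has a cut moved?**

The blot can't tell you. In an aptamer-tagged fly leucine tRNA reporter, a helix extension slows the intron circle without altering its junction, for reasons unknown. That evidence is narrow, and it isn't established that untagged fish circles behave likewise. Your substitutions might really move a cut, so you must check your own junctions. Until then, state that migration differs and the cause is undetermined.

**2. How do you find out where the cuts are?**

Predict each circle's sequence and length with the cuts unchanged. Substitutions add no bases, so here the predicted lengths are equal. Reverse transcribe the spare RNA from both samples and amplify with divergent primers, which face apart on the linear intron but amplify across the junction once its ends are joined. A ladder of products separated by the circle's length supports circularity. Sequence the junctions, aligning normal reads to the normal precursor and variant reads to the variant precursor. Exon bases in the circle, or intron bases absent from it, indicate altered boundaries.

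**3. What do you report, and what if a lane contains two bands?**

A doublet needs each band tested, since a bulk read may come from only one. The other could be something the assay misses, such as linear intron. Try excising the bands and sequencing them separately first. Identical reads would not prove that both are intact circles, because a nicked circle or material from the adjacent band yields the same junction.

If the variant's junction differs from normal, map and report the new boundaries. If it matches, given the equal predicted lengths, report a shift of unknown cause with no detected change in splice sites.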